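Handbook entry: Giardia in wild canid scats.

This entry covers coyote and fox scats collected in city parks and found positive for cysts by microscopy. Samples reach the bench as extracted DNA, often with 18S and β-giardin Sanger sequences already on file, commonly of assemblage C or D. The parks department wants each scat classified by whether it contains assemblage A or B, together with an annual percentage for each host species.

Never sign off a scat as negative on 18S and β-giardin alone. Each PCR can favour one assemblage in a mixture, and both often miss B. Matching, unambiguous reads prove that C or D is present while leaving open what accompanies it.

1. Screen with 18S, using a fragment that includes the 5′ positions distinguishing F. This locus usually amplifies most readily, so it gives the broadest first look.
2. Run β-giardin and glutamate dehydrogenase (GDH) on every extract, even when early results agree. GDH may fail on most samples, but it can uncover B that both other loci hide. Triose-phosphate isomerase or assemblage-specific PCRs are reasonable supplements, subject to step 6.
3. Log all assemblages from all loci without forming a consensus. Mixtures often appear only as a difference between genes, with no double peaks in any trace.
4. Repeat unexpected findings, because contamination and recombination can also produce disagreement.
5. Assign a status. Use "yes" for reliable A or B at any locus. Use "no", meaning none detected, only when assays able to reveal both in mixtures have worked on that extract. Otherwise use "undetermined", as for a scat with D at two loci and a failed GDH. This is the most important step, because counting incomplete tests as negatives understates carriage.
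6. Audit the panel separately for foxes and coyotes. For each assay and assemblage, divide the scats detected by that assay by those detected by any. The ratio is optimistic because it omits infections that everything missed, so also test known DNA mixtures. The evidence for these blind spots is modest and comes from pets, and other hosts or primers may behave differently. Do not borrow correction factors.
7. Report 100 × yes / all Giardia-positive scats tested as a minimum percentage, and state how many are undetermined. Readers need both figures to judge how much could have been missed. Add that detecting A or B does not demonstrate spread to park users.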